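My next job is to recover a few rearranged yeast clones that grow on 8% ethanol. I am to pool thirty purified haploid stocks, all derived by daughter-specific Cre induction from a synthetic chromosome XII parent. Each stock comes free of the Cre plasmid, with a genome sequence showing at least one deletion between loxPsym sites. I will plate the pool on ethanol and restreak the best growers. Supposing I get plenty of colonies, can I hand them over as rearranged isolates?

What catches my eye is that the sequencing comes before the selection. Every stock going into my tube already has a known deletion.

I would think differently about a freshly induced culture. In this same haploid background, running SCRaMbLE, the Cre reaction that shuffles loxPsym sites, and then selecting on 8% ethanol gives lots of colonies with no detectable change. Only around a quarter show one by PCR, and a blank uninduced control offers no protection. For that job I would genotype survivors and enrich with a heritable marker of Cre activity.

My pool, though, has no unrearranged members to slip through. Whichever cell founds a colony inherits its stock's deletion, so I need neither a reporter nor another PCR screen to call it rearranged. Nobody is asking me whether the deletion causes the growth, which would take backcrossing and rebuilding it in the parent.

I'll mix the stocks evenly, plate them, restreak the strongest colonies on ethanol and hand them over as rearranged isolates.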